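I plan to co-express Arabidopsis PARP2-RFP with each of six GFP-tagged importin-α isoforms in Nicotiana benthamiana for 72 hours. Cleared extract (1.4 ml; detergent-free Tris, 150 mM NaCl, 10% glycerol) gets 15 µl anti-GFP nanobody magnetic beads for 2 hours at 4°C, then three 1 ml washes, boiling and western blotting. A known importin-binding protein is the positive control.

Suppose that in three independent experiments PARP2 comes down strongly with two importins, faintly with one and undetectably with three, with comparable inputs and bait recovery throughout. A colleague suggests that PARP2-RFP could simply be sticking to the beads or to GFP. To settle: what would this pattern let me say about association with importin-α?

The blot reports PARP2-RFP that remains with the beads after washing, whether held by importin, GFP, nanobody or bead surface. Nonspecific retention is a reasonable concern in a detergent-free extract. If there were no importin association, however, all six samples would offer the same beads, similar amounts of GFP and similar amounts of PARP2, and should give similar bands. To explain the result, sticking would have to vary from undetectable to strong, reproducibly following the isoform. The three negative importins show that this background is below detection, and so supply much of what a GFP-only control would.

A second question is what holds the proteins together. The extract contains endogenous plant proteins and nucleic acids that could bridge them, and two hours of incubation permits binding after lysis. Direct recognition of a nuclear localisation signal is plausible, but the readout cannot distinguish these routes. Conversely, a rapidly dissociating complex could be lost over three washes, so a blank lane does not exclude binding in the cell.

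The pattern therefore supports isoform-selective association of PARP2 with importin-α in leaf extracts: strong recovery with two isoforms, weaker recovery with one and none detected with three under these conditions. Sticking to beads or GFP does not account for it. The positive control confirms that the assay works, and makes a negative isoform more informative wherever that isoform recovers it. Direct binding, affinities and a requirement for these importins in PARP2 import would be separate claims needing their own experiments.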